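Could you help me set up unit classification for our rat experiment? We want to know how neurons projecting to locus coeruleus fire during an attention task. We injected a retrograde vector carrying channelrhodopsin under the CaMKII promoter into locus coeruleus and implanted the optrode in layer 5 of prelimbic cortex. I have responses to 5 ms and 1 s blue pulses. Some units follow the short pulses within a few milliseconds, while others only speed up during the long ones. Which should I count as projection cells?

Timing criteria can wrongly discard cells when you record within locus coeruleus and only noradrenergic neurons carry the opsin. Those cells charge slowly and appear to inhibit their neighbours, so a long-pulse increase can suffice, though reports are mixed and that needs checking in each preparation. Your electrode, however, is in cortex, among labelled pyramidal cells that excite their neighbours. A delayed increase could easily be synaptic, so use the conventional strict approach.

Work from the 5 ms pulses. For each well-isolated unit, calculate first-spike latency, jitter and the fraction of pulses that evoke a spike. Accept only prompt, reliable, tightly timed responses, with cutoffs fixed before you examine task activity. Confirm that evoked waveforms match spontaneous ones, and use opsin-free recordings to rule out light artefacts.

Leave units that respond only to the 1 s pulses out of the identified group. Some may project to locus coeruleus, but these data cannot establish it. If a conclusion depends on particular cells, stimulate their axons at the target and test for collision with spontaneous spikes.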